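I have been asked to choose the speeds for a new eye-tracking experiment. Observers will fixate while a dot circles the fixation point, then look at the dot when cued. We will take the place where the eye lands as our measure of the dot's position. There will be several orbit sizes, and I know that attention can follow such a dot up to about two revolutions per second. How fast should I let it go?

I should cap speed along the path at about 20°/s, provided I can accept saccades covering 85% of the radius. The attentional limit is too generous because saccades land well inside the orbit at speeds people still track easily, and I would mistake that shortfall for perceived position. For radius R in degrees, my maximum rate is 20/(2πR) revolutions per second, so doubling the radius halves it. The shortfall seems to follow linear speed more than revolution rate, but that evidence is thin, so I will pilot around each orbit's cap.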